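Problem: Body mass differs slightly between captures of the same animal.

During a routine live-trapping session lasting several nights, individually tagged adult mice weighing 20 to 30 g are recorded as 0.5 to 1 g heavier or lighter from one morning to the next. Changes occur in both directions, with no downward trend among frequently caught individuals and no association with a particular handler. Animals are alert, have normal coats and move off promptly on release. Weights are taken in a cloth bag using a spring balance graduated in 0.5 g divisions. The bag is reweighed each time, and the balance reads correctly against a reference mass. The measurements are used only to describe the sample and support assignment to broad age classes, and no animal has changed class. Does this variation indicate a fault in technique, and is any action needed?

No, this is normal variation, and no corrective action is needed. A change of 0.5 to 1 g is about 2 to 5% of body mass, which a mouse can easily gain or lose through feeding, urination, defecation and differing lengths of time in the trap. It is also only one or two divisions on the balance, so rounding contributes.

The checks already made cover the plausible faults. The balance reads true, reweighing the bag accounts for moisture and debris, and there is no handler effect. Changes in both directions in alert animals, with no decline among frequent recaptures, give no sign that trapping is harming their condition.

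Carry on with the same method. To describe the sample, use one value per animal, either its first capture mass or its mean, so that frequently caught mice aren't overrepresented. State in the methods that mass was recorded to the nearest 0.5 g. The age classes can stand, and a finer balance would add nothing useful for this purpose.

It would only be worth revisiting if an animal lost mass steadily over successive captures, reached the weight loss limit in the welfare protocol, or appeared hunched or sluggish.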